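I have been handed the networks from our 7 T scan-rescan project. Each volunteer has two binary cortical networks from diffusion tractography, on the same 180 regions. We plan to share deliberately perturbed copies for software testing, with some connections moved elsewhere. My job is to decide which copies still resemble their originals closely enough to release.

Ordinarily I would rank copies by max(KS), the largest cumulative-distribution gap across degree, clustering, betweenness and edge length, but that could pass copies with displaced hubs. Moving short edges disrupts clustering and is punished heavily. Moving long edges costs less, although it shifts hubs more.

I therefore need a separate long-range check. For edges below 30 mm, from 30 to 90 mm and above 90 mm, I will divide retained edges by original edges. I will also rank-correlate regional degrees with the original. Copies that lose long edges or hubs stay unreleased, whatever they score.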